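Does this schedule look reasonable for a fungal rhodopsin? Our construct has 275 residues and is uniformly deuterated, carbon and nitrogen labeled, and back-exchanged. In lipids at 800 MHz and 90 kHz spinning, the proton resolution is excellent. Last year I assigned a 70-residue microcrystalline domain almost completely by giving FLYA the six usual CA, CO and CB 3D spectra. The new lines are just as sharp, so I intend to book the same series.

The jump from 70 to 275 residues matters here, however good the lines are. You have about four times as many amides in a similar spectral area. Wherever they overlap, FLYA cannot tell which carbons belong together, and near-identical carbon shifts multiply the possible neighbors. You might get only a quarter assigned.

Keep your six, but book one more pair now. After (H)CANH, run quick sensitivity tests. If the signal supports it, collect 4D (H)COCANH and (H)(CO)CACONH, which connect residues through CO and CA jointly. Nonuniform sampling can shorten them. The other choice is 3D (H)N(CA)(CO)NH plus (H)N(CO)(CA)NH, which lets you walk along the chain by nitrogen shifts. Either complete pair could bring you to around half, while further spectra tend to offer small returns.

Those fractions are loosely established and may not carry over to a helical protein. Check by withholding peak lists and rerunning, then move to manual work when the gains fade, confirming each automated stretch as you go. Also, buried amides that never back-exchanged will stay invisible in any number of dimensions.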